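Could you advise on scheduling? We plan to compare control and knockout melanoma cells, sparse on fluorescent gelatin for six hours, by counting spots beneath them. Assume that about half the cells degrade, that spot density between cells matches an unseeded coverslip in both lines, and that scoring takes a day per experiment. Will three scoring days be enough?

Your schedule depends on one readout representing a process that can have two parts, and a strong change confined to one part is easily misread. In reward searches with the demonstration hidden, for instance, a few people who copy every choice can make a whole group look forgetful.

On gelatin, the part to watch is distant degradation, probably from vesicle-borne protease. It can change more than local degradation, and then needs separate counts per cell-free area and live tracking. But it has to be present, and under your assumptions neither line exceeds the blank.

Under-cell measures therefore suffice. Book your three days for three independent experiments, matching density and incubation time. Score them blind, and report the percentage of cells with underlying spots and the number of spots per degrading cell.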